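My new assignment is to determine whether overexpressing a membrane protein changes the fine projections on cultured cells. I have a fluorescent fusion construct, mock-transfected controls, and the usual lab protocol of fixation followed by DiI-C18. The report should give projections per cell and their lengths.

Treating both groups alike sounds fair, but DiI may fill ordinary filopodia while missing stretches of thin induced tubules. I would then underestimate mostly the overexpressing group.

I will therefore follow the fusion's own fluorescence. My controls need that same tag on a surface membrane protein that does not tubulate. If a common dye is essential, I can combine red fusions with NBD-C6-sphingomyelin, which gets closer to the tips.

The warning about DiI rests on qualitative evidence from one protein, so mine could behave differently. I can tell by tracing dye and tag independently and dividing the dye's counts and matched lengths by the tag's. Both ratios should reach one within my retracing error.

Fixation needs its own check, because it can shorten projections or remove around half from both channels at once. I will measure the tag in both groups while alive and again once fixed. Any fall in number or length means collecting the real data live, with a length cutoff chosen beforehand.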